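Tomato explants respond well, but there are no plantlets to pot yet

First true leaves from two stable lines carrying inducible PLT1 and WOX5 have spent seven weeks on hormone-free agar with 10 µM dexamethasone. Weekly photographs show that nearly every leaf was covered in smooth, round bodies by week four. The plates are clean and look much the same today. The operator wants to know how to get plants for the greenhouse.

The telling detail is that the bodies are all still round. When dexamethasone is supplied throughout the medium, these lines make abundant globular structures that never form cotyledons. Competition and excessive transgene expression are possible causes, though neither is proven. Restart with fresh leaves and confine the inducer to a bead.

1. Pipette sterile 1.6% alginate, 10 µl at a time, into excess 1% calcium chloride.
2. Soak the beads for more than an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8).
3. Transfer them to that medium plus 10 µM dexamethasone. Loading time is unsettled, so try two hours.
4. Set one on each leaf's upper face, over agar without hormones or dexamethasone.
5. Inspect at four weeks, and move embryos to inducer-free medium when they have cotyledons.

You will see fewer embryos, but they can grow into whole plants. Conversion rates are unmeasured, so count rooted plants per leaf against solvent-only beads and your original treatment. Refresh beads if nothing responds. If crowded globules stall again, try earlier removal or weaker loading.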